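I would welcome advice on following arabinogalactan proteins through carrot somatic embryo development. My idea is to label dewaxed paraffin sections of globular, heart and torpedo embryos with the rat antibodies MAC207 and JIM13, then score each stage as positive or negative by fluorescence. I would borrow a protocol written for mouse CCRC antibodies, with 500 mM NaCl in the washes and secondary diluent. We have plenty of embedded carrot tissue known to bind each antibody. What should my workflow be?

A fluorescent wall appears only when the primary antibody stays on its glycan, and the secondary stays on the primary, through all the washes. A negative score can therefore come from the tissue or from the procedure. On Arabidopsis sections in LR White resin, washes with 500 mM NaCl make rat JIM and LM antibodies bind less consistently. Your species and embedding medium differ and MAC207 belongs to a related series, so that finding may or may not carry over. If it does, simply following the borrowed protocol could make a glycan seem to vanish at one stage.

Begin with your known positive tissue, and test each antibody separately. Cut neighboring sections onto about six slides per antibody. Process three in 10 mM potassium phosphate, pH 7.2, containing 500 mM NaCl (29.2 g/L). Process the other three in the same phosphate containing 100 mM NaCl (5.84 g/L), which is the first alternative to try. Each slide's buffer serves both for washing and for diluting the anti-rat secondary.

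Change nothing else, including antibody lots, dilutions, timing and exposure. Include sections with the primary left out at both salt levels, since a brighter image in low salt could just be background. Then repeat everything on a different day, as one good session cannot exclude an occasional failure.

Decide for each antibody on the two runs together. Where 100 mM gives more specific signal or less variation, use it and replace any images already taken at 500 mM. Where both buffers label well every time, the borrowed protocol can stay. Where both label badly, look into the primary, the secondary, and your fixation and dewaxing.

Finally, fix one buffer for each antibody, and score all three embryo stages side by side in that buffer.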